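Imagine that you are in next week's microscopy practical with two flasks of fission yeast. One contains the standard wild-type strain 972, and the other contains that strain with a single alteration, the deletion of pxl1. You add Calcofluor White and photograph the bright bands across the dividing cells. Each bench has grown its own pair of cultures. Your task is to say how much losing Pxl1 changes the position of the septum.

Read the full genotypes before you measure anything, and look especially at bgs1. If the cells made GFP-Bgs1, you would have a complication, because that fusion partly rescues ring sliding and septation in cells without Pxl1. Putting it in the control too would not help, since a centered septum cannot become more centered. You would see a modest difference and probably underestimate Pxl1.

Now look at our flasks. One holds wild type, and the other has only the deletion. Both make ordinary Bgs1, and the fluorescence comes from a dye. There is no fusion to rescue anything, so the straightforward comparison is the right one.

Begin by having your partner hide the file names, so that your expectations cannot guide which cells you choose. Go through each field and count cells with no septum, one septum and more than one, keeping those groups apart.

For every cell with one septum, measure from tip to tip and call that L. Then measure from the septum to the closer tip and call that d. Your percent offset is 100 × (L/2 − d)/L. A septum exactly in the middle scores zero, and one a quarter of the way along scores 25%.

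Draw the distribution for each strain and work out what fraction lies above 10%. You should expect almost none in wild type and something like a third in the mutant. Subtract your wild-type fraction from your mutant fraction and put the answer on the board. Since each bench grew separate cultures, we can use those answers as replicates to calculate a mean and confidence interval.

Then report that difference just as you found it. It is the effect of deleting pxl1 on septum position under our conditions, and those two strains are all you need.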